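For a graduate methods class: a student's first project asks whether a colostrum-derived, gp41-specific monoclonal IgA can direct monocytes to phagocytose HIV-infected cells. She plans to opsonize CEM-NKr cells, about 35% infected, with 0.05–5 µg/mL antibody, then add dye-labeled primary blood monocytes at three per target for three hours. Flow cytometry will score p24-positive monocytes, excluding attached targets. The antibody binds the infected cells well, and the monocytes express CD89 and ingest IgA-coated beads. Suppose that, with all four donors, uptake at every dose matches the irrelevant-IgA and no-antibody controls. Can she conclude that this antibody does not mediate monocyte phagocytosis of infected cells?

Let's ask what else could give us a flat result. Failure to bind is excluded, and the monocytes have CD89 and can ingest through it. With 35% of targets infected and three monocytes per target, we have roughly one infected cell per nine monocytes, so efficient uptake should be visible unless background is high. A hundredfold dose range makes an unlucky concentration less likely, and four concordant donors argue against one unresponsive person.

But what have the beads established? They are small, rigid, densely coated and carry an indigestible signal. A CEM cell is about as large as the monocyte, displays relatively little Env, and carries inhibitory signals such as CD47. Freshly isolated monocytes might eat beads readily and still engulf almost no such cells in three hours, whichever antibody we supplied, though labs have had mixed results on whether these targets resist engulfment.

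Then we have the readout. To score an event, p24 must enter the monocyte, survive digestion, stain above any background from free virions and debris, and pass the gate that excludes attached targets. A monocyte that has just swallowed a whole cell may itself resemble a doublet and be discarded. The beads test none of this. Our irrelevant-IgA and no-antibody wells define the baseline, but nothing shows that this assay can rise above it. An inactive antibody and an assay blind to infected-cell uptake would produce the same plots, and the latter is quite plausible in a new setup.

We therefore need a positive control on the same infected targets, with the same donors, timing and p24 gates. An antibody known to drive their uptake would serve, ideally an IgA against an abundant surface antigen, so that it also tests CD89. If that works while hers stays flat, we can report no detectable phagocytosis under these conditions. As it stands, the risk of a false negative is too substantial for her conclusion, and she can say only that she detected no increase.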